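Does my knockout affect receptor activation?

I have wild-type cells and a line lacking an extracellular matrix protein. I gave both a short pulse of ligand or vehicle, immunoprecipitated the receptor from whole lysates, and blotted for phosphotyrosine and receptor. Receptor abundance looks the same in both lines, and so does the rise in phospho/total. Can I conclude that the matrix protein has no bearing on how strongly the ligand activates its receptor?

Best answer: Not yet. Ligand reaches only surface receptors, while your denominator includes internal ones. Matrix loss can shift that split without altering the total, so fewer receptors responding more strongly could look normal.

Label parallel, unstimulated dishes with membrane-impermeable biotin, quench, lyse and capture on streptavidin. Blot for S, the receptor signal divided by a surface loading control. Call your vehicle-subtracted phospho/total R, and express both relative to wild type. Since totals match, R/S is an index of activation per surface receptor. Calculate it within each replicate and report it beside R and S.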